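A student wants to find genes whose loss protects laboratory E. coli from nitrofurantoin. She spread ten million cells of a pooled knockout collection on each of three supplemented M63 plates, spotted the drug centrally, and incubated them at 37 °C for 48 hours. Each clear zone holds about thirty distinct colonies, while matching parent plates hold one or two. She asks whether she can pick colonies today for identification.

A colony appears once its founder has doubled enough times, so waiting time equals doublings required multiplied by doubling time at the local drug concentration. For a fixed number of doublings, a partly inhibited mutant dividing three times more slowly therefore needs three times as long. That is why sulfonamide plates need about a week. Her drug, nitrofurantoin, belongs to another class, for which 48 hours normally suffices on this medium, and library colonies already far outnumber background. She should pick today, sequence, and call genes found in at least two separate colonies.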